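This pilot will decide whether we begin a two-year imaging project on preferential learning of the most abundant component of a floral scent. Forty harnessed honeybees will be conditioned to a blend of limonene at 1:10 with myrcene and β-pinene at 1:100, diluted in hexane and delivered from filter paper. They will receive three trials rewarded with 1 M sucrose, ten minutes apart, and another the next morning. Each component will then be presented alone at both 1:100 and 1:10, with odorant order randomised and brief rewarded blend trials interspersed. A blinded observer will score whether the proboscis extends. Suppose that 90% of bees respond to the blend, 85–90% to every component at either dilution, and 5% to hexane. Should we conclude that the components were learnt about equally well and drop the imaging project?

Equal response rates tempt me to infer equal learning, but proboscis extension is a yes-or-no measure. It distinguishes memory strengths when some bees fall below the response threshold, as they do after limited training or with faint odours. These bees have had four spaced rewards across two days, plus more during testing, and 85 to 90% is only 34 to 36 of the forty. Every component is essentially at the ceiling set by the blend, where a strong memory and a merely adequate one look alike. The absence of any effect of tenfold dilution fits that reading.

Could the bees be responding to anything at all? With hexane at 5%, I can dismiss airflow, solvent and indiscriminate arousal. Randomisation and blinding make order and scoring bias unlikely too. Could limonene fail to dominate the vapour? These monoterpenes have broadly similar volatilities, so a tenfold excess in solution should leave it the most abundant.

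Generalisation is harder for me to dismiss. A bee that mainly learnt limonene might also respond to related terpenes, and hexane does not test that. The continuing blend rewards also give the minor components further chances to be learnt, which risks erasing an early advantage. Equal learning remains possible, but these results would look the same with a substantial preference, and more bees at the same ceiling would hardly help.

I would not conclude that learning was equal or drop the project, and I am confident that this pilot cannot decide it, though that is no evidence that a preference exists. I would hold the commitment until a repeat with a single conditioning trial and unrewarded tests at matched dilutions extending low enough to leave the ceiling, including an untrained terpene to gauge generalisation. Imaging would go ahead only if limonene then clearly outperformed the minor components.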